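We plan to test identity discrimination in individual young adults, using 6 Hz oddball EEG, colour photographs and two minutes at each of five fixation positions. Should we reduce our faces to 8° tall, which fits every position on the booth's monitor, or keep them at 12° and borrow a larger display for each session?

Scaling down a briefly shown image can cost you the response that depends on its fine structure, possibly because that structure becomes hard to pick up in time. For faces the cost is severe at 3°, where most people miss significance at one position or more and could be mistaken for weak discriminators.

That loss requires going below about 6.7°, though, and you would stop at 8°. Detection is essentially level from 6.7° to 12°, so the borrowed display would buy you nothing. Use your own monitor with the 8° faces, keep the two minutes per position, and expect nearly nine in ten individual tests to be significant.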